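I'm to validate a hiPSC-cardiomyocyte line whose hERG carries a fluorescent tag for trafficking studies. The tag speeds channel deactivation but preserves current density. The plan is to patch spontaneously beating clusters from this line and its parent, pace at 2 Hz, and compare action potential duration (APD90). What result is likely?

Both lines would be observed while something else steers their activity, and observation tools can reset the behaviour they report. Some calcium indicators, for instance, make the mouse neurons carrying them more excitable.

With the stimulator steering, I suspect the lines will look too alike, and I could pass a disruptive tag. Pacing can obscure APD differences, probably by starting beats before late-diastolic voltages part. At 2 Hz, long-APD clusters may also escape capture.

To find out, I'll begin with two minutes of free beating, without holding current. I'll analyse APD90, allowing for cycle length, and look for a depolarised take-off and slower upstroke. Afterwards I'll pace at 1 Hz and below, counting the clusters that follow.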